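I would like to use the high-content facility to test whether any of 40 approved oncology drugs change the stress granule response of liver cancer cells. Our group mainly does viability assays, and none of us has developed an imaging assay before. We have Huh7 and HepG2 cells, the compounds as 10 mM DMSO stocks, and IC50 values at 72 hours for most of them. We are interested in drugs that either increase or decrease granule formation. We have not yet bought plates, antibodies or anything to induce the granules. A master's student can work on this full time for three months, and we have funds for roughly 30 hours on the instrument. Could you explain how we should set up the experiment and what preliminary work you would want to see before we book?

I would screen Huh7 with a short drug treatment, submaximal arsenite and G3BP1 staining. HepG2 cells clump, so save them for confirmation.

1. Buy optical-bottom 96-well plates, sodium arsenite, a validated G3BP1 antibody, a fluorescent secondary, Hoechst and ISRIB.
2. In month one, optimise seeding (try 8,000 cells per well) and titrate arsenite from 25 to 500 µM for 45 minutes, aiming for half the cells positive so either direction is detectable. Fix in 4% formaldehyde for 15 minutes and permeabilise with 0.2% Triton.
3. In month two, screen at 0.1, 1 and 10 µM for four hours, with and without arsenite, on three separate days. Your 72-hour IC50s only roughly predict acute effects. Keep DMSO at 0.1%, and include vehicle, 500 µM arsenite, and submaximal arsenite plus 200 nM ISRIB on every plate.
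4. Measure percent positive, granules per cell and cell count from at least 500 cells per well, flagging cell loss. Check anthracyclines for autofluorescence.
5. In month three, confirm hits with dose curves and a second marker, such as eIF3b.

Before booking the screen, I would want example images, a reproducible arsenite curve and a control plate with Z′ near 0.5 or better. Allow five instrument hours for pilots, fifteen for roughly twelve screening plates at 20x, and ten for confirmation.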